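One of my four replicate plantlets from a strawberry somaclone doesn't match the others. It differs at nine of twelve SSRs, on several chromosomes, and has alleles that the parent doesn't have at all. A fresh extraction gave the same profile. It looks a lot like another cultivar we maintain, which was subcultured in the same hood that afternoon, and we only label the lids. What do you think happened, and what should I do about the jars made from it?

Almost certainly that plantlet is the other cultivar, through swapped lids or a shoot going into the wrong jar. Somaclonal variation might shift an SSR or two, but it won't plausibly change nine across several chromosomes, and your fresh extraction rules out a DNA tube mix-up.

To confirm it, run the same twelve SSRs on the odd plantlet, the suspected cultivar, the parent and a good sibling. Put them on one run, because allele sizes can shift a base or two between runs. A match to the cultivar settles it. If it doesn't match, compare it with everything else you maintain, starting with lines handled at earlier subcultures.

For the jars, I'd do the following:

- Set aside everything descended from that plantlet, stop subculturing it, and tell anyone who has received material.
- Once the match is confirmed, discard those jars and rebuild from the three good replicates. Relabelling is only worthwhile if you need more of that cultivar and genotype each jar.
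- If a jar has uncertain ancestry or pooled shoots, discard it or test shoots individually with two or three SSRs that clearly separate the lines.
- Check the other cultivar's jars from that afternoon with the same markers, since a lid swap would leave your somaclone growing under its name.

Exclude that replicate's measurements from your analysis and record why. If any material survives from before that afternoon, testing it will show whether the error goes back further. The other three remain usable, provided they match the parent as expected.

From now on, label the jar body with the line, date and source jar, and keep only one genotype in the hood at a time, with fresh tools and a fresh cutting surface between lines. Freeze a leaf from each verified line too, so there's always a reference to check against.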